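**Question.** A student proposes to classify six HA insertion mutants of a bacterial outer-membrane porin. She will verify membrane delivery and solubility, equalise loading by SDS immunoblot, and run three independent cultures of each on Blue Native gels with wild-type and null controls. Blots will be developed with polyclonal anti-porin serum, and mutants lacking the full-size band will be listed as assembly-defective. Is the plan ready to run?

**Model answer.** The classification takes lack of binding to mean lack of material, across samples that differ in sequence and packing. Wherever recognition sites are changed or covered, amounts are underestimated, and unevenly enough to produce a convincing pattern. An antibody to the cell-wall sugar polymer xylan, for example, lights up one layer of oat grain while nearly missing the xylan next door, probably because of chemical groups attached to it.

Here an insertion may spoil dominant epitopes, with others possibly buried only in the large complex. A scarce complex may also fall below detection. Her list would overstate the defects. Replicates would repeat the error, and SDS blots say nothing about native accessibility.

The plan needs additions, because a polyclonal can clearly reveal a smaller species while missing the full complex, and anti-tag detection can fail as well. She should probe duplicate native blots with serum and anti-HA, titrate both, and compare several exposures. She should also seek wild-type conductance in at least 100 insertion events across three or more bilayers, and assay transport in cells. A mutant belongs on her list only when both antibodies detect solely smaller forms and its function changes accordingly.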